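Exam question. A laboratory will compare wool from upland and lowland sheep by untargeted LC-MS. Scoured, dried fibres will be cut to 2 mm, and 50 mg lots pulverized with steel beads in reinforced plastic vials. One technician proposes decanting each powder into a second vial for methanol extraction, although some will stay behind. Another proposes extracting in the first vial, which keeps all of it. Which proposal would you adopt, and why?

Model answer. The proposals differ in whether solvent meets a surface that has been mechanically worn. Grinding with hard media roughens a plastic container, and organic solvent then carries contaminants from it into the sample. Reinforcement does not stop this.

The effect occurs with bead-milled hair, so it is likely with wool, although it needs checking in these vials. Extracting in the first vial would retain all the fibre but risk a higher background and suppressed wool signals, so that a real difference between flocks could be missed. The two costs are unequal. Lost powder can be measured on a balance, whereas a suppressed feature cannot be recovered by blank filtering.

I would adopt the first proposal, because it keeps methanol away from the bead-scratched wall. The dry powder should go into a clean, tared vial without beads, scrapings or rinses. Its mass is recorded, 1 mL of methanol is added, and each intensity is divided by the recorded mass instead of the original 50 mg. Blanks should be prepared both ways, after milling. Fewer features and lower total signal in the transferred blanks would confirm the benefit for these vials.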